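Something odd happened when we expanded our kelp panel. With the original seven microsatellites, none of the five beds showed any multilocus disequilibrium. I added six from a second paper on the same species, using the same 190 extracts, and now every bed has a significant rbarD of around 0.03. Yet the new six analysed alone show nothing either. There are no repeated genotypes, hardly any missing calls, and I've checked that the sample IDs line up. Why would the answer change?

Most likely, one or more of the new markers is a locus you already had, published under another name. Separate groups can isolate the same microsatellite and design different primers for it. Each panel is then fine alone, but together they contain a pair of almost perfectly correlated loci. The size fits too: rbarD is roughly an average correlation over locus pairs, and with 78 pairs, each duplicate contributes about 0.013, so 0.03 suggests perhaps two.

Run pair.ia in poppr on all 13 loci within each bed, and look for the same old and new pairs standing out every time. Then plot the allele sizes of each suspect pair against each other, short against short and long against long. Duplicates will differ by a constant offset, because the primers sit at different distances from the repeat. To confirm, align the source sequences from GenBank, checking both orientations. Comparing the primers alone can miss it.

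If a pair is strongly associated but has no constant offset or shared flanking sequence, the two may be distinct but tightly linked. You can check by searching both against a genome assembly, if one exists for your kelp or a close relative. The fix is the same either way: keep whichever of each pair scores more cleanly and shows fewer nulls, then rerun. I'd expect rbarD to return to around zero.

If no pair stands out and the signal is spread thinly, the larger panel may simply have the power to detect weak, real disequilibrium from selfing or fine-scale family structure, both plausible in kelp. Positive FIS across most loci would support that, and rbarD would barely move as you dropped each locus in turn.

If you do find duplicates, redo any diversity, structure or relatedness analyses that used all 13, and mention the synonymous names in your methods. Count the mismatches before discarding anything, because you've typed 190 individuals twice with independent primers, which gives you a free estimate of genotyping error.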